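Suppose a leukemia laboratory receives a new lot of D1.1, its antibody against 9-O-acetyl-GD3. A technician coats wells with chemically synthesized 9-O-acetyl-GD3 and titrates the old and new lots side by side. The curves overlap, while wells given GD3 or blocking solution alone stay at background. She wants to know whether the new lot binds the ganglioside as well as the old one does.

Recall when this antibody becomes hard to interpret. Cells offer it glycoproteins as well as lipids, so their staining cannot be credited wholly to ganglioside. Pre-B lymphoblastic leukemia lysates give numerous bands, including one at roughly 100 kDa ascribed to sialylated nucleolin and another at roughly 75 kDa, and O-acetylated sugars on proteins can outlast blotting. Now look at her wells. The antigen is synthetic, so no cellular proteins are present, and the blocker gives no signal. She should compare the titration curves as usual and conclude that the lots bind the ganglioside equally well.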